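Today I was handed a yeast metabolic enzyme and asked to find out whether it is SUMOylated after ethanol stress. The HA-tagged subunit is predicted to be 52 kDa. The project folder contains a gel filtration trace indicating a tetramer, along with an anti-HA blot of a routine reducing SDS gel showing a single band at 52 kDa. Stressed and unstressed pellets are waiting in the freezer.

Does the tetramer change my plan? It would if it stayed assembled in SDS, because such oligomers can hide SUMO from antibodies while the tag remains detectable. I would then need a long incubation in 2× SDS loading buffer to release monomers for probing.

But the existing blot shows only the 52 kDa subunit. Gel filtration describes the enzyme in its native state, and ordinary sample preparation already takes it apart. There is no surviving assembly to open, and extra heating would only risk damage.

I'll use the normal procedure. I will lyse both sets of pellets with NEM to preserve SUMO, immunoprecipitate through HA, and prepare the beads with our usual short heating step. Then I'll probe for HA and yeast SUMO, with a known conjugate as a positive control.

One SUMO should put the enzyme near 67–72 kDa. If both antibodies find a band there, I'll check that SUMO protease removes it. If only the control appears, I'll report no detectable SUMOylation under these conditions.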